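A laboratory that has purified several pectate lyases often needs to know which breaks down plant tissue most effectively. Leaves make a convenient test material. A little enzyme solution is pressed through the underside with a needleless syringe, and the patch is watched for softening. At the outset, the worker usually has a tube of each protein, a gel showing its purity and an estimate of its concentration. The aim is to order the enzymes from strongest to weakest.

Most people would begin by putting every protein in the same buffer. This looks fair, but the ranking then partly reflects how well that buffer suits each enzyme. Related pectate lyases can have optima five pH units apart, and one that macerates within hours in acid may barely mark a leaf at neutrality. The essential precaution is to measure each optimum before choosing buffers.

1. Prepare overlapping 50 mM acetate, MES, Tris and glycine buffers from about pH 3.8 to 10, each with 0.2% polygalacturonate and 0.1 mM calcium chloride. The overlaps expose effects of the buffer substance itself.
2. Add 10 µL of desalted enzyme to 190 µL of each, and follow absorbance at 235 nm against matching blanks. Divide the slope per minute by 4.6 and by the path length in centimeters to obtain micromoles of product per milliliter of reaction per minute.
3. Dialyze each enzyme at its optimum, or at the nearest pH where it is stable. Avoid phosphate, which precipitates calcium. Spin, then recheck concentration and activity.
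4. Adjust all samples to one concentration between 0.3 and 0.5 mg/mL, with equal calcium. Dilute if responses saturate.
5. Infiltrate each beside its own final dialysate and an inactivated sample, ideally a catalytically dead variant. If buffer alone injures the leaf, weaken it or moderate its pH.
6. Score against these controls at about five hours and daily for up to seven days, separating softening from dry necrosis.
7. Reassay weak performers before discarding them, and give the pH with every rank.

A common buffer is adequate when the profiles prove similar. If an application fixes the pH, also compare the enzymes there on the real material. The direct evidence for this approach is limited and does not separate pH from buffer composition, so check it by infiltrating your enzymes in a shared buffer too.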